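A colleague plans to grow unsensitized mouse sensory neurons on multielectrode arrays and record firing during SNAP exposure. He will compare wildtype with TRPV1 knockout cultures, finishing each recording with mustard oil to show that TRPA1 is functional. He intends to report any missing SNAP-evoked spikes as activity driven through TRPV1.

Those spikes could belong to TRPA1. In calcium imaging of such neurons, SNAP's TRPA1 component nearly disappears with TRPV1 deletion, even though it mostly survives acute TRPV1 blockade and mustard oil remains effective. Labs using different agonists disagree, and the effect is unproven for firing, so he should check on his arrays.

He should begin by adding wildtype wells given 1 µM BCTC three minutes ahead of SNAP, then compare firing increases and responding unit counts across all three groups. He should credit TRPV1 only with activity that both drug and deletion remove.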